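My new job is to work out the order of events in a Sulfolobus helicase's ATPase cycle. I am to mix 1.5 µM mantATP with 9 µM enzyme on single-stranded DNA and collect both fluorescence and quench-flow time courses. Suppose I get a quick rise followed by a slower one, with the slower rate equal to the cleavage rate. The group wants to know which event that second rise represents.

It is tempting to call it cleavage, but I would get the same agreement if a slow step came first and cleavage followed immediately. I need to suppress the chemistry and see whether the rise survives.

So the key reagent is mantATPγS. It has to carry mant, because labels need not show the same phases, and changing the dye would make a disappearance uninterpretable. ATPγS can be hydrolyzed slowly, so I will quench samples across the recording period to verify that cleavage is negligible.

I also need to vary the enzyme concentration and see that the slow rate holds steady, as it should for a step after binding. Ordinary mantATP is a mixture of isomers, so I will check that the rise remains with 3′-mant-2′-deoxyATP. A phosphate biosensor will add the timing of phosphate release.

Even if everything passes, saying that this step limits cleavage will be an inference from similar rates, and those rates will belong to mantATP.

If the rise passes these checks and survives without hydrolysis, I will put it between binding and cleavage. If it disappears, I will leave it unassigned, with cleavage itself still a candidate.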